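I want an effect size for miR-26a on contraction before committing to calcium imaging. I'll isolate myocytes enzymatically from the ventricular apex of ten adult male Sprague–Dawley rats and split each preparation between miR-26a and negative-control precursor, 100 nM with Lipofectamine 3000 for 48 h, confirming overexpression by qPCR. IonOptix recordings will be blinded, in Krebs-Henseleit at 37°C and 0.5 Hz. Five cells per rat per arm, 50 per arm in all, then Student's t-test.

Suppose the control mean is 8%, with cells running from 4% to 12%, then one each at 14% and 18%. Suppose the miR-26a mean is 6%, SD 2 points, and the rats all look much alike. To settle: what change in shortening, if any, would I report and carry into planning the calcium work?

The control cells at 14% and 18% stand above the rest, and both pull in the direction of an apparent miR-26a effect. Could they be producing it? Fifty cells averaging 8% sum to 400. Removing those two leaves 368 across 48 cells, a mean of about 7.7%. They therefore supply only about 0.3 points of the 2-point difference.

They also widen the control SD, which works against significance. If the other controls have an SD near 2 points, as their range suggests, the full control SD is roughly 2.6. That gives a standard error for the difference of about 0.46 and t of roughly 4.3. Without them, the difference is 1.7 points, the standard error about 0.41 and t roughly 4.1. Either way, p is below 0.001. Both cells stay in, provided they meet the same recording criteria as the others.

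The cells come from ten rats, but each preparation supplies both arms and the rats look much alike, so the difference is not being carried by one or two animals. Showing the ten pairs of rat means will make that consistency visible, and with five cells per arm per rat they give the same mean difference.

I would report that miR-26a overexpression reduced fractional shortening from 8% to 6% at 48 h, measured at 0.5 Hz and 37°C. That is a fall of 2 percentage points, or 25% relative to control, with a rough 95% confidence interval of 1.1 to 2.9 points and a standardised effect of about 0.9 at the cell level.

This is enough to go ahead with calcium imaging, using the same split preparations and pacing conditions. The 25% reduction in shortening is the effect to explain, and transient amplitude and decay will help distinguish altered calcium handling from a reduced myofilament response.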